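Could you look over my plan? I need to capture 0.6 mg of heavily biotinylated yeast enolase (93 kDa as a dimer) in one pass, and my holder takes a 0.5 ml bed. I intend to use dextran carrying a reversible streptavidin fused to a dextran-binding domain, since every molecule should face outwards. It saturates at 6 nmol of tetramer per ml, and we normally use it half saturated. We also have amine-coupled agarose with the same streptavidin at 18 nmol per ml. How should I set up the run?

Pack the agarose instead. Your bed cannot grow, so what counts is tetramers per millilitre times enolase bound per tetramer. Facing outwards may gain you about 1.5-fold per molecule, but you give up threefold in density even at saturation.

First, estimate capacity as density × two usable sites × efficiency × 93 ÷ 1,000. With an efficiency of 0.5, the agarose should hold about 1.67 mg/ml. With 0.75, the saturated fusion should hold about 0.84 mg/ml, falling to 0.42 at your usual half saturation.

Next, multiply by 0.5 ml and by 0.8 for a margin. That allows roughly 0.67 mg on agarose, against 0.33 mg on saturated dextran or 0.17 mg as you planned it. Only the agarose accommodates your sample.

Finally, test it before committing the batch, because those efficiencies are rough guides that may not suit enolase. Give one bed an excess for 30 minutes, and take input minus flow-through and washes as the amount bound. Check how much elutes too. If capacity falls below 0.75 mg, you will lose your margin and should split the sample.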